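An HIV immunologist might assume that antibodies defeated by plugging a gap in the virus's sugar shield must recognise that gap. However, one plugging mutation also obstructs antibodies to a nearby surface, so the response to the gap is overcounted.

Removing a mouse's sympathetic nerves cuts the supply to its heat-generating fat, but probably also leaves its circulation unable to cope with anaesthesia. Low energy expenditure in the anaesthetised animal is then blamed on fat that may be healthy. Both interventions reach further than their interpretation allows.

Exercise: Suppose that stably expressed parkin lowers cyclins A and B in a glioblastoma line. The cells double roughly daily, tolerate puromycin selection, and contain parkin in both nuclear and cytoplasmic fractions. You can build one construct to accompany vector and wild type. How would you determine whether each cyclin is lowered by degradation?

Solution: It is tempting to break the catalytic site and assign whatever changes to catalysis. But functions with common supports can collapse together. Parkin's ligase activity is the intended target, like the gap or the fat, while its transcriptional repression is the bystander. Losing both would make both cyclins look like simple degradation substrates.

The catalytic mutant C431S does impair repression of both mRNAs, and other substitutions there cannot be presumed cleaner. Build intact parkin with an N-terminal nuclear export signal instead. Confirm its redistribution, equalize fusion and wild-type levels, and measure transcripts alongside proteins.

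Expect both transcripts to recover. Cyclin A protein also recovers, supporting transcriptional control, whereas cyclin B protein still falls, suggesting dual control. Because relocation cannot prove degradation, and would miss any occurring in the nucleus, finish with half-life or ubiquitination measurements.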